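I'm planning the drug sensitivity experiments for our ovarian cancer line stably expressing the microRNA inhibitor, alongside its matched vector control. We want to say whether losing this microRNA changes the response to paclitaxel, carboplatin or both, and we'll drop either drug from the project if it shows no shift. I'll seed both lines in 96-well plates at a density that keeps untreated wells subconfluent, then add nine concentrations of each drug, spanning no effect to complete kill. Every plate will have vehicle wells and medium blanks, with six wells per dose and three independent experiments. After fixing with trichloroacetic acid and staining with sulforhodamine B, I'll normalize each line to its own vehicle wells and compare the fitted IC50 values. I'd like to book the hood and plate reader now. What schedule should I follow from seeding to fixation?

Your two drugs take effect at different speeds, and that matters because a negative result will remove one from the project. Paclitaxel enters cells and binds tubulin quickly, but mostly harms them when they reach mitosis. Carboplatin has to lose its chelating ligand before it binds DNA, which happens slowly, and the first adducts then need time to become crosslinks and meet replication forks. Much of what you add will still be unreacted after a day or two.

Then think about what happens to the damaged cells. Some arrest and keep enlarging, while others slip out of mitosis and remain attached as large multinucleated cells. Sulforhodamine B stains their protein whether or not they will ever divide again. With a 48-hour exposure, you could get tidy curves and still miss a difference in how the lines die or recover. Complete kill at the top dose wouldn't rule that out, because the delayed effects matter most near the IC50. How long must you wait, then, before overlapping curves mean much? Counting doublings in the vehicle wells won't tell you, because it doesn't measure how long a damaged cell takes to detach. If carboplatin lesions build up over a couple of days and arrest lasts several more, even the usual 72 hours could conceal substantial resistance. I can't predict the delay in your line, so I'd pair that reading with one well beyond it. An early shift with paclitaxel would say nothing about whether carboplatin had been given long enough.

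Seed two sets of plates on day zero and add the drugs 24 hours later. Fix one set on day four, after 72 hours of exposure, and the other on day six, after 120 hours. Pick a density that keeps the controls subconfluent through day six, and fix an extra plate at dosing so you can correct for unequal growth. Book this for all three experiments, and keep carboplatin in the project unless the 120-hour curves also show no shift.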